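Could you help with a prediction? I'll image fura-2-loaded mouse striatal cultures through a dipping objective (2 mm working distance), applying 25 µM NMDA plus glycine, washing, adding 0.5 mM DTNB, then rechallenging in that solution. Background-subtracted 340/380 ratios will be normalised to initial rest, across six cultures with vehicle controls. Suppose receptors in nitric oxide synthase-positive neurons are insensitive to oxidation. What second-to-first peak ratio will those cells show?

If the receptors ignore oxidation, the second calcium response should resemble the first, giving a ratio near 1, less any rundown. Rundown should be modest with brief applications and adequate recovery, and the vehicle controls measure it. The remaining question is whether fura-2 reports both responses on the same scale.

DTNB absorbs strongly in the near ultraviolet, peaking around 325 nm, and with a dipping objective the excitation light crosses 2 mm of bath. Rough extinction coefficients are 14,000 M⁻¹ cm⁻¹ at 340 nm and 4,000 at 380 nm. At 0.5 mM over 0.2 cm, these give absorbances of about 1.4 and 0.4. Only about 4% of the 340 nm light reaches the cells, against 40% of the 380 nm light, so the 340/380 ratio falls roughly tenfold at any calcium concentration. An absorbance difference of just 0.1 would already lower it by about 20%.

Background subtraction cannot restore lost excitation. Normalising to initial rest uses a value recorded before DTNB arrived, and the vehicle controls contain no absorber, so neither corrects the error.

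The cells should therefore show a second-to-first peak ratio far below 1, roughly 0.1, even with completely insensitive receptors. They will appear strongly inhibited, and the second peak may even lie below the initial resting ratio. The telltale sign will be an abrupt fall in resting ratio as DTNB enters, which can be reproduced with cell-free fura-2 in a sealed capillary at the focal plane. The remedy is to wash DTNB out before the second challenge, since receptor oxidation largely persists after a brief wash while the optical filtering disappears. Insensitive cells should then give a ratio near 1, matching vehicle.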